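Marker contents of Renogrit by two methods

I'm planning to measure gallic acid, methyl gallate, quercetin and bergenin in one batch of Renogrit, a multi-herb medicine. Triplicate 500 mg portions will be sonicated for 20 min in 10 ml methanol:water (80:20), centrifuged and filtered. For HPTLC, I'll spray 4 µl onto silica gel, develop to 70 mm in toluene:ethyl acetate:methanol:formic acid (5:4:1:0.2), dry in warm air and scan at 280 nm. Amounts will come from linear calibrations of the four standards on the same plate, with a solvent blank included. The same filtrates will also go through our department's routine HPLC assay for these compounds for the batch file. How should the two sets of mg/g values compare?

The two sets should be similar, since both methods measure the same filtrates against standards of the same compounds, and extraction losses are shared. HPTLC has less resolving power, so another plant constituent absorbing at 280 nm could share a band and inflate it. To change the picture, though, it would have to both co-migrate and contribute a sizeable share of that marker's absorbance, and nothing here points to that. These phenolics are routine densitometry targets in this type of acidified solvent, and same-plate calibration covers plate and development differences. Expect broad agreement, roughly within 10–20% for markers inside the calibration range, with more scatter in the HPTLC replicates.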